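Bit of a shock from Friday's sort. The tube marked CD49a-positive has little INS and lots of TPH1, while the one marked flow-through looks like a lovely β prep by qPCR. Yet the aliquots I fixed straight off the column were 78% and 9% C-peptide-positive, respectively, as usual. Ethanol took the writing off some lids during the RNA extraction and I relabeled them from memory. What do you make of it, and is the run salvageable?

You almost certainly swapped the two RNA tubes when relabeling. The fixed aliquots show that the column worked, and high TPH1 with little INS is just what you'd expect from flow-through rich in enterochromaffin-like cells. The run is very likely salvageable, and any cells you kept in culture are unaffected by an extraction mix-up.

- If you have spare cells, pellets or lysate with original labels, extract fresh RNA and run INS, NKX6.1, TPH1 and your usual reference gene alongside the suspect samples. Rely on INS and TPH1 for identity, since both lineages express NKX6.1. This confirms the swap and gives you clean replacement data.
- If only fixed cells remain, stain for serotonin or SLC18A1 with C-peptide. Finding the enterochromaffin-like cells mainly in the flow-through would support the swap. RNA yields may also help if the fractions had very different cell numbers.
- If other tubes lost their labels too, treat all of them as uncertain, because the mix-up may involve more than this pair.

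For routine QC, I'd reassign the two samples and record what happened, keeping the original labels in the raw data. For publication or sequencing, use fresh RNA or the next sort, since identifying samples by expression and then reporting that expression as evidence of enrichment is circular. Only if securely labeled material shows the same reversal would I look further, starting with the collection tubes and qPCR plate map.

Next time, use solvent-resistant labels on both lid and side, and photograph the rack before the ethanol comes out.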